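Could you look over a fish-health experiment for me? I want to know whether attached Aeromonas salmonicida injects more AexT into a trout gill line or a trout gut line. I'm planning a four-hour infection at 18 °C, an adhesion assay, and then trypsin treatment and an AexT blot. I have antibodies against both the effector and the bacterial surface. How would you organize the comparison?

Add a count of bacteria inside the cells, because matching adhesion doesn't guarantee matching uptake. With Pseudomonas, a pair of rat carcinoma lines binds about equally but differs several-fold in both internalization and trypsin-protected ExoS. Internal bacteria are a possible, unproven source of the extra protein. Treat the pattern as something to check for in trout cells.

1. Infect chamber slides alongside the blot wells, keeping conditions the same as a precaution.
2. Apply your surface antibody to intact cells. Then fix, permeabilize and stain all bacteria in a second color.
3. Leave some wells unpermeabilized, where every stained bacterium should have both colors.
4. Score about 150 cells per condition over several infections. Bacteria with only the second color are internal.
5. Compare the gill-to-gut ratio of internal bacteria per cell with the band ratio.

More bacteria inside the stronger-band line makes the blot ambiguous. Similar counts argue against uptake as the explanation without proving injection. Reserve that claim for essentially no internal bacteria in either line, with equal binding and viability. Otherwise, present the counts and protected, cell-associated AexT without specifying a route.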